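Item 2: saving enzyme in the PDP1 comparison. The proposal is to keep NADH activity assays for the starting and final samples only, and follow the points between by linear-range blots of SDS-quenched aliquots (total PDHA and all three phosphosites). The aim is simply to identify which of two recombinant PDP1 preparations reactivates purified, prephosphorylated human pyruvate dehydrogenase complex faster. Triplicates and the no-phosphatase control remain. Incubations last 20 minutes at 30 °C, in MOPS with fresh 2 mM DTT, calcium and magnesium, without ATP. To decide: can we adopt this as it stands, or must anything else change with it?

The blots will measure phosphate removal, and that need not track recovered activity in proportion. Phosphorylation at any of the three PDHA sites can inhibit the enzyme, and the sites clear at different rates, so following just one could mislead. You are following all three, though, against total PDHA and within the linear range. Both preparations are also the same phosphatase acting on the same substrate, so there is little reason to expect different site preferences. The one that clears the sites sooner should restore activity sooner, even if half the signal lost does not mean half the activity regained. For a ranking, that is enough.

Could the complex lose its phosphates and still be inactive? That would require damage during the incubation or something inhibitory in one preparation. Twenty minutes at 30 °C in MOPS is mild, and fresh DTT guards against thiol oxidation. Appreciable PDHA proteolysis should show in the total blot, while a preparation that harmed another component would give itself away in the final NADH assay as low activity despite dephosphorylation. The assays you have kept are the ones that tie the blots to function.

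The timing should be trustworthy too. SDS stops the phosphatase at the moment of sampling, and without ATP any kinase that copurified with the complex cannot put phosphate back. Magnesium supports catalysis and calcium supports PDP1 binding to the E2 core, so neither preparation is being judged without its cofactors. The no-phosphatase control reveals background dephosphorylation, and the triplicates let you judge a difference against the scatter of the blots.

Both reactions may have reached the same activity by 20 minutes, but that would not erase the comparison, because the information about speed comes from the intermediate aliquots. What you give up is a direct activity curve from which to quote a reactivation rate constant, and your aim does not call for one. Putting intermediate assays back would spend the enzyme you are trying to save with little prospect of changing the answer.

Adopt the proposal as it stands.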